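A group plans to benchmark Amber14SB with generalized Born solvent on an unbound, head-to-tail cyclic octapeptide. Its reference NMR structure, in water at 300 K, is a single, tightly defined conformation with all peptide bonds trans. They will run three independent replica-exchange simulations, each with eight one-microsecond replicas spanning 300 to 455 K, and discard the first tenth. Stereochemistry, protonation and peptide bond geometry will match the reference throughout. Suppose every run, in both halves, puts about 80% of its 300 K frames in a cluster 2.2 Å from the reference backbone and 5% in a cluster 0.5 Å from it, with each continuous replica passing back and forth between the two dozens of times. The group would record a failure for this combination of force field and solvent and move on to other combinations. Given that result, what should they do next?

A population ratio of 80 to 5 puts the reference-like cluster about 1.7 kcal/mol above the dominant one at 300 K. For the reference to dominate to the same degree, the balance would have to move by more than 3 kcal/mol. An approximate solvent model and a protein force field could easily be that wrong for a small ring, but could poor sampling do the same?

Cyclic peptides can stay trapped in one conformation, and replica exchange can disguise this by passing trapped replicas through the lowest temperature in turn. Here, though, each continuous replica crosses between the clusters dozens of times, so the molecules really are changing shape. Across 24 replicas that makes hundreds of crossings, and three independent runs agree in both halves. I might doubt the populations by several percentage points, but I cannot get a reversal from that. Some undiscovered third state would not rescue the reference either, since it would leave the ratio between these two unchanged.

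High temperatures can flip peptide bonds and leave a simulation sampling the wrong isomer, but the geometry matches throughout, as do stereochemistry and protonation. The experiment also concerns the free peptide in water at the same temperature, so I cannot blame a binding partner or crystal packing.

What about the reference itself? NMR distance restraints favour close contacts, so a minor conformation can have a disproportionate influence. Yet a 2.5 Å contact present only 5% of the time would look like one of about 4 Å. Such a population is unlikely to supply a whole consistent set of restraints while the 80% state goes unnoticed. For only eight residues, a backbone difference of 2.2 Å is a different shape, and the 0.5 Å cluster shows that the simulation can reach the right one.

I am confident that the model finds the experimental conformation and gives it too little weight. The group should record a failure for this combination on this peptide and move on to the next.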